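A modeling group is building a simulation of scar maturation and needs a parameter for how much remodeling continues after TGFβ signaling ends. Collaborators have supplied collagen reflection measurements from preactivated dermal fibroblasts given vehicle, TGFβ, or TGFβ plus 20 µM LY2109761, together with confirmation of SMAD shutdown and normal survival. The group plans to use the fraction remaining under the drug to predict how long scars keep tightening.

Call the vehicle signal C, the TGFβ signal T, and the signal with TGFβ plus drug at dose x D(x). The proposed parameter is R(x) = (D(x) − C)/(T − C).

The numerator contains both the unblocked response, p(x)(T − C), and any remodeling the compound provokes, A(x). Treating these as additive gives R(x) = p(x) + A(x)/(T − C). Thus R measures what survives blockade only where A is negligible.

With increasing dose, p falls but A can rise, making R U-shaped. LY2109761 can suppress remodeling near 2 µM, yet at 20 µM stimulate enough through MEK–ERK to erase that suppression. Neither SMAD shutdown nor survival constrains A.

The group should therefore request five threefold dilutions from 20 µM, with and without TGFβ, at constant DMSO. Drug-only signal minus C estimates A. Take R at the bottom of the curve, where SMAD is off, ERK is not raised and A is near zero. Additivity is only an assumption, so subtraction cannot rescue the existing data. Even the new value describes this culture alone, since relevance to living scars is unknown.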